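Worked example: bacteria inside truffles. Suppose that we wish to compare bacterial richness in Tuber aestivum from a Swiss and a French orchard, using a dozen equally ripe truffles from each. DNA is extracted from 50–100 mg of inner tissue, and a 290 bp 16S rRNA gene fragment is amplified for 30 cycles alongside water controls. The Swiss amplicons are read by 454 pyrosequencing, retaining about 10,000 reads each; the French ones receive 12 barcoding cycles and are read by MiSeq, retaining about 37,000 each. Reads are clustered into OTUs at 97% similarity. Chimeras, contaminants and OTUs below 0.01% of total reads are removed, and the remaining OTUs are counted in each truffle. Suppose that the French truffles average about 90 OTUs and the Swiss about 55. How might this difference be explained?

An OTU is counted only if at least one of its reads turns up, so observed richness rises with sequencing depth. Truffle communities are typically dominated by a few taxa, with a long tail of rare ones. A taxon making up 0.01% of a sample yields about one read in 10,000 and is detected roughly 63% of the time, compared with 98% at 37,000 reads.

Does the abundance filter remove this advantage? Applied to the pooled total of about 564,000 reads, it demands about 56 reads per OTU. A taxon confined to the French orchard passes at roughly 0.013% of its reads, whereas a Swiss one needs 0.047%, so the filter also favours France. The platforms have different error profiles too, and only the French libraries undergo extra amplification and can pick up MiSeq index misassignment. Water controls cannot correct these differences.

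Because every Swiss truffle was processed one way and every French truffle the other, orchard and method are completely confounded. The gap of 35 OTUs could be largely or wholly technical, and it does not establish that French truffles are richer.

Subsampling all truffles to equal depth before filtering would show how much depth contributes, but would leave the other biases. To compare the orchards, we should re-amplify all 24 extracts with one protocol, sequence them together and compare richness at equal depth.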